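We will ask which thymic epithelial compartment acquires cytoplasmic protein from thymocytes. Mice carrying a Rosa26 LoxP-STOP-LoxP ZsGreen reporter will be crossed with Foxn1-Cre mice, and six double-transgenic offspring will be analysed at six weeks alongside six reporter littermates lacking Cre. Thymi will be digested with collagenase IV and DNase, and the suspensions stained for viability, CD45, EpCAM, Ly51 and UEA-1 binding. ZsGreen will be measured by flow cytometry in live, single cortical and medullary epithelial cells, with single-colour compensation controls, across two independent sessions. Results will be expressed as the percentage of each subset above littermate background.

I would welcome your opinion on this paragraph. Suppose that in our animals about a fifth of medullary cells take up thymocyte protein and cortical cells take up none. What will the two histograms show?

I need to know which cells make ZsGreen before I can interpret green epithelium as uptake. Foxn1-Cre acts in thymic epithelial progenitors, which give rise to both cortical and medullary cells. Excision of the STOP cassette is permanent and inherited, so nearly all of these cells will make their own ZsGreen. Thymocytes do not express Foxn1 and will be essentially unlabelled. The cross labels the intended recipients and leaves the donors dark.

Would the controls warn me? The Cre-negative littermates would reveal autofluorescence and any reporter leak, which should be slight, but they cannot reveal Cre-dependent expression in epithelium. Compensation would look fine, and both sessions would agree. This is the driver's normal activity, so I expect it to dominate completely. Uptake of unlabelled thymocyte protein would add no signal.

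Both histograms will therefore show a bright peak far above littermate background, with roughly 90 to 100% of cells positive and perhaps a small unrecombined negative population. There will be no distinct 20% medullary population reporting uptake, and the cortical cells will be positive despite acquiring nothing.

I would replace Foxn1-Cre with a thymocyte driver such as Cd4-Cre, checking that it spares epithelium, or transplant marrow from that cross into reporter-free hosts, whose epithelium cannot make ZsGreen. I would also image sorted positive cells to exclude attached or enclosed thymocytes, particularly in cortical nurse cell complexes. With that design, I would expect a dim positive shoulder containing up to a fifth of medullary cells, with cortical cells near background.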